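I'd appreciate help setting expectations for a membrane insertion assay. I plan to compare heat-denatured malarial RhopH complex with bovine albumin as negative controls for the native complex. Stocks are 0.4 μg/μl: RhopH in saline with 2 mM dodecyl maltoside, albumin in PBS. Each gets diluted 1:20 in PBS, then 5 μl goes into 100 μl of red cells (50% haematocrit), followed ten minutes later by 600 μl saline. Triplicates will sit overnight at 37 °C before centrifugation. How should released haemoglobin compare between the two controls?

I start from what a haemolysis assay normally assumes: a water-soluble protein in an isotonic vehicle that does nothing to membranes. Albumin in PBS fits. RhopH comes with dodecyl maltoside, which survives heating and can lyse red cells, so I need to know how much reaches them.

The 1:20 dilution takes 2 mM to 100 μM. Adding 5 μl to 100 μl gives about 5 μM, or 9 μM if I count only extracellular fluid, and the saline brings that to about 0.7 μM overnight. The critical micelle concentration is roughly 170 μM. Detergent can partition into membranes below that, so I also check the amount: 0.5 nmol against roughly 500 million cells, carrying a few hundred nanomoles of membrane lipid. Even complete uptake gives only one detergent molecule per several hundred lipids, and I would expect lysis to need tens of times more. The brief exposure at the pipette tip should matter little with prompt mixing.

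The method also assumes that heating leaves the protein inert. Could unfolded RhopH damage membranes through exposed hydrophobic surfaces? There is only 0.1 μg per tube, and a large heated complex is much more likely to aggregate than to become an efficient lytic agent, so I would discount that too.

Finally, the cells must tolerate the incubation. A night at 37 °C without glucose will deplete ATP and release some haemoglobin, particularly from older blood, but both controls share that background. So little albumin will offer no meaningful protection.

I therefore expect denatured RhopH and albumin to give low, essentially indistinguishable haemoglobin release, close to that of buffer alone and roughly a few percent of total lysis with fresh cells. The detergent mismatch is too small to matter at these dilutions, and both are reasonable negative controls as planned.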